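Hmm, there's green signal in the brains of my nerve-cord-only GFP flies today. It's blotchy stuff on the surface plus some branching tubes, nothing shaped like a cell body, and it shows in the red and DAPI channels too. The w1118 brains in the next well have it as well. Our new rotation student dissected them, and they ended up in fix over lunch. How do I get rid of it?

That's almost certainly autofluorescence from tissue left on the brain. The branching tubes are tracheae, and the blotches are probably fat body. Signal in every channel and in w1118 isn't GFP, so it gives you no reason to doubt your nerve cord restriction.

For the next batch, I'd change these things, in this order:

- Clean the brains more thoroughly. Show the student how to peel off the silvery air sacs, tracheae and loose white fat with fine forceps in cold PBS, which is easiest against a black background. Brains that float usually still have air-filled tracheae attached. A few internal branches will always remain.
- Time the fixation, since a long fix raises background. Use fresh 4% paraformaldehyde for about 20 minutes at room temperature, then give three or four 15-minute washes in PBS with 0.3% Triton. The wash is a safe place to stop for lunch.
- If background still gets in the way, stain with anti-GFP and a far-red secondary such as Alexa Fluor 647, where autofluorescence is much weaker.

To see which step mattered, have the student and an experienced dissector each prepare a few w1118 brains and fix both sets for 20 minutes. Blotches only in the student's set point to cleaning, while two clean sets point to the long fix. If both glow diffusely, replace the fixative.

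Today's samples are probably still fine for checking expression. Extra washing won't remove the signal, but you can pick surface debris off any unmounted brains. Image them and w1118 at identical settings, and step through single slices, because a maximum projection lays the surface material over everything. Look for cell bodies that appear only in green, using a nerve cord as your positive control. Some green-only fibres in the brain would be expected if your cord neurons ascend. For a figure, dissect a fresh batch rather than trying to subtract the background.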